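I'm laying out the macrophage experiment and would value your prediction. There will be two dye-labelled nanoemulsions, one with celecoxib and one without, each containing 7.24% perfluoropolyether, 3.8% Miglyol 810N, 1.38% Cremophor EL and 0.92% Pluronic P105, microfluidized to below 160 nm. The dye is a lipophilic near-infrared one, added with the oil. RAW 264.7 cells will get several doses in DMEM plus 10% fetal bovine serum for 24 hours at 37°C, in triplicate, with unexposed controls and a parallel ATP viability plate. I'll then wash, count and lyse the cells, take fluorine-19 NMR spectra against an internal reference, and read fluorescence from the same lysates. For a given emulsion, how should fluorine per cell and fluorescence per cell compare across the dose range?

Let's draw the droplet first. We have perfluoropolyether supplying the fluorine, Miglyol holding the dye and any celecoxib, and surfactants around the outside. Our two labels occupy different phases, but a macrophage swallowing the droplet takes both in a fixed ratio.

Could serum or surfactant micelles carry dye in separately? Some exchange is possible, but a strongly lipophilic dye favours the oil, and these cells take up droplets avidly. To spoil proportionality, that route would have to supply a substantial share of the signal, and that share would have to change with dose. We expect a minor contribution.

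Could warm, salty medium merge or break the droplets? Cremophor and P105 are nonionic and stabilise sterically, so physiological salt has little effect, while the perfluoropolyether's insolubility suppresses ripening. Serum proteins may coat the droplets and alter uptake, but that moves both signals together. Sizing after 24 hours in medium would be an easy confirmation.

Then we wash and lyse. Washing loses both labels together, and any counting error affects both equally because we read the same lysate. Lysis can change dye brightness, but should do so similarly across doses, provided we mix well and read within the linear range.

So for each emulsion, we expect fluorine per cell and fluorescence per cell to rise together, giving an approximately straight line near the origin after background subtraction. If uptake saturates, both should level off together. The two emulsions may have different slopes, so we calibrate each separately.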